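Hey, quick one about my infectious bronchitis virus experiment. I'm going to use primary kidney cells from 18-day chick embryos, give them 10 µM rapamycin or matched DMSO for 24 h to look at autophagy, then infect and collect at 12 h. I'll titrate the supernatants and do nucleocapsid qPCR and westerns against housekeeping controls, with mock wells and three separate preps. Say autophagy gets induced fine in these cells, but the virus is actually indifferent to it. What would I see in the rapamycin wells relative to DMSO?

Let's start with what sets the yield at 12 hours: how many cells get infected and how much virus each makes. If autophagy doesn't matter to the virus, rapamycin has to change one of those by another route for us to see a difference.

The first candidate is cell damage, since 10 µM is far more than we need to inhibit mTORC1, and these are primary cells. To lose even half a log of titre through cell loss, we would need to lose about two-thirds of the producing cells. Rapamycin mainly slows growth, and outright toxicity generally becomes a problem at tens of micromolar. In an established kidney monolayer that is dividing slowly, a day's treatment is more likely to leave slightly fewer or smaller cells. That could nudge the supernatant titre down, while normalising to housekeeping controls would largely cancel it in the qPCR and westerns. A viability reading on the treated mock wells would confirm this cheaply.

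We should also consider translation, because coronavirus mRNAs are capped and mTORC1 supports cap-dependent initiation. However, rapamycin only partly blocks 4E-BP phosphorylation and usually trims overall protein synthesis modestly. We would need a much deeper shutdown to expect a substantial fall in virus production, so this is also likely to be small beside the ordinary scatter of a titration.

We should therefore expect the rapamycin wells to look essentially like the DMSO wells for the virus. Titres should be similar, roughly within two- to threefold and with at most a slight dip, and normalised nucleocapsid RNA and protein should be about the same. The clear difference would be in autophagy markers, such as more LC3-II or LC3 puncta if we measure them, in both mock and infected rapamycin wells. Mock wells should remain negative for virus.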